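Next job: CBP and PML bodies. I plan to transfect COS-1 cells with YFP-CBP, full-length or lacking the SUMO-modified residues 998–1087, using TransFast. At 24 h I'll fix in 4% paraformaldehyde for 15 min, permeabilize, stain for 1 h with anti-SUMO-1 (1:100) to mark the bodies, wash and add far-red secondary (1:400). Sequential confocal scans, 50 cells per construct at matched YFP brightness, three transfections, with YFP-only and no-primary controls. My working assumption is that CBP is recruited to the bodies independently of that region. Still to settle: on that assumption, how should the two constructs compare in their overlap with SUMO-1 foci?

Paraformaldehyde crosslinks proteins roughly where they sit, and YFP remains fluorescent, so CBP is seen directly. PML bodies are rich in SUMO-1 conjugates and appear as bright nuclear dots with the antibody. Sequential scanning in well-separated channels keeps bleed-through negligible.

Could fixation itself create the CBP pattern? It can alter the appearance of weak, rapidly exchanging assemblies, but PML bodies are stable structures that survive this standard fixation well. To mislead here, it would have to deposit CBP specifically at those bodies, or do so for one construct more than the other. Both carry the same tag, share about 96% of the CBP sequence and receive identical processing before comparison at matched brightness. The YFP-only control would also reveal trapping through the tag. Fixation is therefore unlikely to change the comparison.

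If recruitment is independent of residues 998–1087, the two constructs should overlap with SUMO-1 foci to about the same extent. Both should show nuclear puncta over a diffuse nucleoplasmic signal, with many puncta coinciding with SUMO-1 dots, though not necessarily all. YFP alone should be diffuse, and the no-primary control should have no far-red foci.

I'll score the fraction of SUMO-1 foci enriched for YFP and the focus-to-nucleoplasm YFP ratio in each cell, then compare the three transfection means. I expect a deletion-to-full-length ratio near one, meaning that this region is dispensable for reaching the bodies.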